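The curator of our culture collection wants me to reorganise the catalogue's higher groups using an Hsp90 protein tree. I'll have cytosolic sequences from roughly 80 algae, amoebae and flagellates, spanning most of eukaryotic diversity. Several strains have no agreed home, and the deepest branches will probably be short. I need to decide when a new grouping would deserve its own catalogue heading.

Most people would delete the longest branches, rerun the tree and trust whatever kept its support. That won't do for a new heading. With the polymerase subunit RPB1, some of the slowest eukaryotic sequences form an unexpected clade that survives this treatment with strong likelihood and Bayesian support. I can't assume Hsp90 behaves identically, but my tree is the kind in which to check.

So the main job is gathering evidence from other genes. Whenever an unfamiliar group appears, I'll pick proteins in which those strains have unremarkable rates, build separate trees and look for it again. Where genomes exist, I'll compare intron positions as well as indels. I want markers outside Hsp90, since a transferred gene could bring its own along. Coming up empty would be only a mild strike against the group.

Alongside that comes a rate check. First I thin the alignment to the sequence with the shortest branch in each lineage. Then I set aside all but one of the questionable strains, because relatives would cover up each other's substitutions. For every remaining sequence, I count the columns in which it is the sole exception to an invariant residue. I rotate through the questionable strains and rank the totals, ignoring small differences. If each sits near the slow end, I stop trusting the group's support values. A mixed ranking makes slowness a less likely explanation, but the other genes are still required.

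Will this reliably get me the true tree? No, it won't. The counts can't tell me whether the strains share ancestral residues or derived ones acquired by descent, transfer or convergence. A real group can follow rate, and it may leave too little trace elsewhere for me to confirm it.

I'll give new headings to groups with independent backing, however slowly they evolve. The remaining strains keep their current entries, with the note "proposed relationship unresolved by Hsp90".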